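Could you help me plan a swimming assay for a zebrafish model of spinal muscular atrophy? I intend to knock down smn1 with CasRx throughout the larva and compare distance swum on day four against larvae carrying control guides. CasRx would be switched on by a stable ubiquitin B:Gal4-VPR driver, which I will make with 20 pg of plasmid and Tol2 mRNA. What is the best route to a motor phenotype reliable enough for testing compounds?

Build the driver with QF-VPR and place CasRx under QUAS. Your assay needs a living line, and Tol2-delivered ubiquitin B:Gal4-VPR protein kills virtually all embryos within five days, even from 15 pg of plasmid. Most tolerate the QF fusion, which activates about as well early on.

Keep your moderate dose, since very high ones bring some toxicity, and allow time for a difficult founder search. Before tracking any swimming, measure reporter brightness and smn1 knockdown in each line. A viable ubiquitous driver can be too weak for CasRx, so normal movement could simply mean failed knockdown.

Does raising survivors select for low copy number? My guess is that it contributes, though the insertion site or the promoter's strength could equally account for a weak line.

If knockdown is poor, try heat-shock QF-VPR first, which supports knockdown. Give two 1-hour shocks at 37°C on day two and two 30-minute shocks at 38°C on day three, spacing each pair by 8 hours. Treat controls identically. Start testing compounds only once a QF-VPR line demonstrably lowers smn1.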